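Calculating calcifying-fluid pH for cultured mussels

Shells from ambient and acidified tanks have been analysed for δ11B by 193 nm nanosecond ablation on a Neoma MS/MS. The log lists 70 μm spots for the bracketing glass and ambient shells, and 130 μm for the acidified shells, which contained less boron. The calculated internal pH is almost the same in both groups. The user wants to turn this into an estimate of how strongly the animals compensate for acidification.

Most people would first regress internal pH on tank pH and read the shallow slope as strong compensation. They might even call that conservative, since plasma-loading models and older instruments suggest that big spots lower δ11B. On this system, however, spots larger than those on the glass raise it. The acidified shells were measured with about three and a half times the standard's beam area, so some apparent compensation may be analytical. Remeasure before fitting anything.

1. Remove skimmer cone deposits before the new session, as they are a separate source of bias.
2. Let the shell poorest in boron set the spot size. Precision better than 1‰ generally takes about 40 mV of 11B on 10^11 Ω amplifiers and roughly 10 μg/g boron. Try 50–80 μm, 4.5 J/cm² and 12 Hz first.
3. Rerun both groups and the glass with diameters no more than 10 μm apart and with common fluence, repetition rate and mode. This is the essential repair. Any enlargement must include the glass and be followed by a fresh accuracy check. Do not trim spots on faster-ablating shell, because equalising mass works less well than equalising diameter.
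4. Diagnose the original run by keeping glass at 70 μm and analysing a homogeneous carbonate in triplicate at 50, 70, 100 and 130 μm. The session must resolve shifts under 1‰. Plot bias(d) = δ11B(d) − δ11B(70 μm) against (d/70)², looking for little change below one and an increase beyond. Repeat with transects, where a persisting increase argues against down-hole fractionation.
5. Analyse secondary standards that cover the shells' textures and B/Ca. Require measured minus accepted values to be within combined uncertainty, with no dependence on signal or B/Ca.
6. Recalculate pH and the compensation slope from the new shell data alone.

Do not rescue the old values by subtracting the diagnostic curve, whose steepness depends on material and mode. Experience of this effect is narrow and its cause is unconfirmed, so recheck its direction and magnitude with any other laser, tuning or spectrometer.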